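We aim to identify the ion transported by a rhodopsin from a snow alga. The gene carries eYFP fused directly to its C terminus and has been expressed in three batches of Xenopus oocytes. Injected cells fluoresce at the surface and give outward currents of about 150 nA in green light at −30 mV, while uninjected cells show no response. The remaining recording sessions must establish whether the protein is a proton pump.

Proceed with the existing eYFP fusion for all remaining recordings. An untagged version and a construct with added targeting signals are needed when a direct fusion is silent, because a C-terminal tag or poor delivery can conceal activity. This fusion already produces clear photocurrents, so there is no negative result to explain and no reason to rebuild it.

Continue with about 30 ng of cRNA per oocyte and two to three days of incubation at 16°C in 1 µM all-trans-retinal. Include a known pump, and collect light responses from −120 to +30 mV, subtracting the dark current at each voltage.

Repeat the series with N-methyl-D-glucamine in place of sodium, with aspartate in place of chloride, and at external pH values spanning roughly 5.6–8.8. Compare each condition with the same cell's response in standard solution.

Conclude that the protein pumps protons outward if the current survives both substitutions, keeps its direction, and shrinks as voltage becomes more negative or the bath more acidic. Should it reverse, consider channel activity and verify the clone, including the conserved arginine in helix III.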